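This method is for comparing liver size between zebrafish larvae carrying a fluorescent hepatocyte transgene and their non-transgenic siblings. The usual approach, outlining every liver with Cy3-streptavidin, can fail in the transgenic group alone. Livers overexpressing a human UHRF1-EGFP fusion can stain at 5 days post fertilization (dpf) yet lose the stain by 7 dpf, while they remain visible by EGFP and sibling livers still stain. Tracing Cy3 alone would then understate transgenic liver size, up to scoring an existing liver as absent, and excluding unstained larvae could remove the whole group.

Streptavidin binds endogenous biotin, which is enriched in liver and gut, so its signal depends on what hepatocytes contain as well as on how much tissue is present. UHRF1 overexpression probably erodes specialised hepatocyte functions, including biotin enrichment.

In this system, trace the left liver lobe by EGFP in transgenics and by Cy3 in siblings. The two labels give comparable areas in 5 dpf transgenics. For comparisons among transgenics, tracing EGFP throughout avoids mixing labels.

One way to stain is to fix larvae in 4% paraformaldehyde overnight at 4°C, wash in 0.1% PBST, dehydrate stepwise to 100% methanol, and hold overnight at 4°C. Rehydrate, then block for 90 minutes at room temperature in 3% BSA in 0.1 M NaCl/PBST. Incubate with 1:500 Cy3-streptavidin in 0.1% PBST overnight at 4°C in the dark, and wash three times.

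Agreement at 5 dpf does not guarantee later accuracy: EGFP driven by a hepatocyte promoter such as fabp10a could also miss altered tissue and exaggerate a real size deficit. As part of the experiment, stain both groups together at 5 dpf and at the endpoint, count unstained livers, and compare each label's area with an anatomical outline from differential interference contrast or a nuclear counterstain. If neither label matches, measure all groups anatomically.

The staining loss is a known risk at 7 dpf in one UHRF1-EGFP line. With other lines, oncogenes, liver disease models or ages, take the cheap precaution of imaging any available reporter alongside Cy3, and check against anatomy before investing in a new reporter cross. Streptavidin alone is appropriate wherever it outlines the whole liver in every group, and it remains usable for these transgenics at 5 dpf.

When following UHRF1-EGFP larvae beyond 5 dpf, default to EGFP for transgenics and streptavidin for siblings, and report which label each group used.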